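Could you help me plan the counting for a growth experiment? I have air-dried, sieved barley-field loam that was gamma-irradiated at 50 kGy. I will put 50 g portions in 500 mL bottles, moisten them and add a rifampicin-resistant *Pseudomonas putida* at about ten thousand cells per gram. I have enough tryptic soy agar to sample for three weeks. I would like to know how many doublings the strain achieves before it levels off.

Most people would work aseptically and count every colony as *P. putida*. But even 50 kGy does not guarantee sterile soil. Drying generally increases radiation tolerance, and survivors such as *Deinococcus* can multiply on dead biomass once you add water. Ten cells per gram doubling twice daily would pass a million within nine days. They could both inflate your count and suppress your strain.

How often irradiation fails is poorly known, so check your own batch. Steps 3 and 5 matter most.

1. Rewet and incubate some soil now, plating at intervals. Keep the plates at least a week for slow growers.
2. If anything appears, autoclave the moist soil in its bottles within a few days of inoculation, then retest. Start with one 20-minute cycle at 123°C. Treat every bottle alike, because heating changes soil chemistry.
3. Leave replicate bottles uninoculated, with identical moisture, temperature and handling. Plate them at every sampling, including the last, and report the detection limit. Survivors too rare to detect initially can dominate later.
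4. Add washed cells to the other bottles, measure recovery that day and sample until the counts level off.
5. Plate each sample with and without rifampicin, checking that control soil yields nothing on rifampicin. The ratio of selective to nonselective counts estimates your strain's share. Pink colonies hint at *Deinococcus*, but color proves nothing.
6. Calculate net doublings as log2(fN/N0), where f is that share, N is the total count and N0 is your strain's day-zero count. Express both counts per gram of dry soil.

If the controls stay blank and identity is confirmed, your tryptic soy counts are adequate without further sterilization. With neither check, they give only an upper bound and cannot show that your strain grew.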